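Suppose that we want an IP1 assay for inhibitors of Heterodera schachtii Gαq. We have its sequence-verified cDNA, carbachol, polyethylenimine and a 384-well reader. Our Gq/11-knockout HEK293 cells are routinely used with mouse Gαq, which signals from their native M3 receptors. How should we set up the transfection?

The available system owes its reputation to a different protein. A test adequate for strong responders can leave weak ones indistinguishable from blanks. In yeast, for example, a dye test misses partly restored wall chitin on rich medium but finds it on synthetic medium, possibly because chitin production is higher there.

Copying the mouse transfection could similarly make a functional nematode protein look useless. It can also stay silent with just the chaperone RIC-8A or just extra M3, although the two together permit a response.

Begin, therefore, with both. Give 2.8 million cells 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector in 24 µg polyethylenimine. After 48 hours, titrate carbachol up to 100 µM. Since not every laboratory finds the same requirement, verify it by dropping each helper and both, with controls lacking Gαq throughout.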